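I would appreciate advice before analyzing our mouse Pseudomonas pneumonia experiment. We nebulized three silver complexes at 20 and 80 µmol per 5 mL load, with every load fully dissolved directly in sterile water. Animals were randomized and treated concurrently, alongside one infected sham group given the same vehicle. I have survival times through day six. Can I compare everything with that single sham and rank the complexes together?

Survival after an aerosol treatment reflects the drug, its vehicle and any interaction between them. That becomes a problem when a cosolvent such as DMSO is added to accommodate insoluble candidates, since it may change a drug's benefit differently at different doses, which a sham cannot reveal. Your complexes were all dissolved directly in water, even at 80 µmol. There is no cosolvent effect to separate out, and your single concurrent sham is the right reference.

Go ahead with the usual analysis. Plot Kaplan–Meier curves for all seven groups. For each complex and dose, subtract the sham's day-six survival from the treated group's, and give a confidence interval. Fit a survival model to compare the complexes at matching doses, allowing each its own dose response, and adjust for multiple comparisons.

You can then place all three in one ranking, with no extra arms. Where the interval for a difference between two complexes is wide and includes zero, report their order as unresolved.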